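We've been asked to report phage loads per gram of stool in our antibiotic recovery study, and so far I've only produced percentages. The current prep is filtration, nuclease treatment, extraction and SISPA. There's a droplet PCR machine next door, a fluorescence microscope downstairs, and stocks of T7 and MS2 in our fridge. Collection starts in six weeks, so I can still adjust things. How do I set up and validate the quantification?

I'd count total particles by microscopy and measure specific phages by droplet PCR before SISPA, which distorts proportions too much for reliable conversion of reads to loads.

1. Check that your stool is negative for T7 and MS2. Quantify nuclease-resistant copies in both stocks by droplet PCR (with reverse transcription for MS2), and freeze single-use aliquots.
2. Weigh about 0.5 g of stool and add roughly 10^8 copies of each before homogenizing. Record all volumes, and dry a second portion, since antibiotics change water content.
3. Collect diluted, nuclease-treated filtrate on a 0.02 µm Anodisc, stain with SYBR Gold, and count at least 200 particles across ten or more fields. Subtract a spiked buffer blank and report virus-like particles, since vesicles can stain and small genomes get missed.
4. Assay both spikes and your target phages in the extract. Calculate copies per gram, then divide by fractional recovery, using T7 for DNA phages and MS2 for RNA phages. If Microviridae dominate your reads, check them alongside a few dsDNA phages, since SISPA run straight from reverse transcription into PCR may favor ssDNA, though not in every prep.
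5. Validate on three contrasting stools in triplicate, with spikes from 10^6 to 10^9 per gram and unspiked controls. Aim for linear recovery and a CV below about 25%, and dilute further to find your quantification limit.

Allow two weeks for assay setup, three for validation and one for repeats. Validate on frozen stool if that is how study samples will be stored.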